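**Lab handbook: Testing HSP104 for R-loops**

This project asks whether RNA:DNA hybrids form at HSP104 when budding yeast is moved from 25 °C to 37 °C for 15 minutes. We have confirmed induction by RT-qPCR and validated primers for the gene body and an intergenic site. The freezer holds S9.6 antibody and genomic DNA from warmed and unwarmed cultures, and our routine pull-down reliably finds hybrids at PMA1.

1. Start fresh cultures expressing FLAG-tagged RNase H1 for R-ChIP. S9.6 pull-downs can miss newly induced hybrids even when PMA1 works, probably because they decay during unfixed extraction.
2. Before pelleting, add 1% formaldehyde for 10 minutes at culture temperature to trap the hybrid-bound enzyme.
3. Quench, lyse, sonicate and immunoprecipitate FLAG, then reverse crosslinks for qPCR.
4. Require HSP104 to exceed unwarmed, intergenic and warmed empty-vector values, because heavy transcription creates background.
5. Run S9.6 alongside, since evidence for R-ChIP's advantage is narrow and enzyme binding is an indirect readout.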